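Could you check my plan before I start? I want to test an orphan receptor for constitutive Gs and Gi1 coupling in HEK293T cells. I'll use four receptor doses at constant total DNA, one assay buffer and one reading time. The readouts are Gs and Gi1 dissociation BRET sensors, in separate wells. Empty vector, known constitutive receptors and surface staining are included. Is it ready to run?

Testing two opposing pathways under one condition makes me ask whether their effects get added together, since a gain and a loss can then pass for no response. Seedlings moved onto fluridone make more branches on old root and fewer on new root, for instance, and a whole-root count can miss both. Similarly, a receptor activating Gs and Gi can look idle on a cAMP-responsive reporter at a single forskolin concentration.

That cancellation needs a shared output, though, and your sensors act before the pathways meet at adenylyl cyclase. Each well reports the dissociation of one labelled G protein. If your receptor activates both, their contrary effects on cAMP won't be subtracted from either reading.

So yes, run it as written. Compare each sensor's acceptor/donor ratio with its own empty-vector control, and take a fall that deepens with receptor dose as evidence of coupling to that protein.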